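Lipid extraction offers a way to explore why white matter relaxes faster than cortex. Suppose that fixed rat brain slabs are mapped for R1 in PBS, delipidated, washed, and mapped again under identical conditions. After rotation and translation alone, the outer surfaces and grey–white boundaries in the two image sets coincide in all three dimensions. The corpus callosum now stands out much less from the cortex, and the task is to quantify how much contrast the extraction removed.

Calculate C = R1(white) − R1(grey) for each session and report 1 − C(after)/C(before). This simple reading fails when tissue swells, as it can by up to threefold in volume during hydrogel-based SDS clearing, because dilution also erases contrast. Swollen samples should be rescanned after shrinking in 47.5% 2,2′-thiodiethanol. Here the images coincide without scaling, so the slabs have kept their size and the two PBS scans suffice. As usual, check for residual lipid and iron loss before interpreting the extracted share as lipid's contribution.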